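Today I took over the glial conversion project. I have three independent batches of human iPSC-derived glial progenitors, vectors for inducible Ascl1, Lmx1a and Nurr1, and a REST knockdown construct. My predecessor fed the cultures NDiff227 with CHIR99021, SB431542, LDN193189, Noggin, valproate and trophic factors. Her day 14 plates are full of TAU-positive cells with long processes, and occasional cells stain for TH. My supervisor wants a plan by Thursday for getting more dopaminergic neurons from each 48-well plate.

Plates like these arise when the factors succeed in making neurons but the medium is unfavorable to the dopaminergic fate. TAU comes up about equally well across media, so the culture looks successful. This recipe is also used for fibroblasts, which need the chemical help and benefit from CHIR99021. In glial progenitors, CHIR99021 reduces TH efficiency, and NDiff227 is a weak base as well. Perhaps glia need less help because they are closer to neurons, though that idea is untested.

My main change will therefore be to replace the base and remove the cocktail together. I can hope for about an order of magnitude more TH-positive cells, although they will remain a minority.

One day after transduction, I will add 2 µg/mL doxycycline to the glial medium, and it will stay in until the end. On day 3, I will move the cells into Neurobasal with B27. They will get the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. They will get no CHIR99021, SB431542, LDN193189, Noggin or valproate. Giving CHIR99021 for just the first week is tempting, but even that costs TH-positive cells.

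The support for this comes from a single laboratory, and my line could differ. I will set up NDiff227, B27/Neurobasal and N2/DMEM/Neurobasal, each with everything, everything except CHIR99021, and no cocktail, in all three batches. I should not make much of small gaps among the leaders.

On day 14, I will choose by TH-positive cells per well and their share of TAU-positive neurons, with DDC as confirmation. I will also stain for Ki67 and GFAP, expecting roughly twice the dividing fraction in the simpler medium. Stronger glial transcripts in bulk RNA would therefore not necessarily mean worse neurons.

Around day 21, I will test potassium-evoked dopamine release. Even if it is there, I will not call the cells mature, since pacemaker firing may still be missing weeks later.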